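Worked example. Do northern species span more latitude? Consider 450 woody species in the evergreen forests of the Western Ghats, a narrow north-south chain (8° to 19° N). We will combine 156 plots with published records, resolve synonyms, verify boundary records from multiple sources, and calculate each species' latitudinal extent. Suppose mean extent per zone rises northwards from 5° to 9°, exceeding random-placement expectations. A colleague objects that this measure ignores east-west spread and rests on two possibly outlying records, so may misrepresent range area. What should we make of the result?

A tree in the northern Ghats endures months of drought each year, and a species able to do so can often also live in the gentler south. A southern specialist dispersing north is likely to die as a seedling. Either soon meets coast or rain shadow when spreading sideways, so latitude is the main axis available. Established trees also stay put for decades, making their records good evidence of where they persist.

Ignoring width would matter for a claim about area, but the question concerns latitude, along a chain roughly 1,200 km long with a forest belt typically tens of kilometres wide. Outliers would have to add about 4°, or 440 km, on average and preferentially to northern species, which is implausible with verified boundaries. The chain's ends constrain ranges, and wide-ranging species count in several zones, but the random-placement comparison incorporates both effects.

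The result stands: species occurring in the north span more latitude within the Ghats, averaging about 9° against 5°, consistent with Rapoport's rule. Since the chain covers only 11°, the northern flora consists largely of widespread species, with narrow-ranging ones concentrated southwards. Seasonal filtering is a plausible cause, though the pattern alone does not establish it.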